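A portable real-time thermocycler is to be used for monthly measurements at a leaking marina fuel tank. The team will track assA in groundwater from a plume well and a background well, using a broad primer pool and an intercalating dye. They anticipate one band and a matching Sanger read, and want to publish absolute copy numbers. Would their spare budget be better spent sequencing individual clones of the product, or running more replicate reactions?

**1. How do the instrument's numbers arise?**

The dye fluoresces with any double-stranded product, and a standard curve converts that signal into copies. Unrelated products can contribute, just as on a benchtop machine. With groundwater assA, the band and Sanger read can both be right even though most clusters obtained by reamplifying and deep-sequencing the product cannot be confirmed as target.

**2. Which purchase tells the team more?**

The clones do. Replicates improve precision without identifying what was amplified. Nor would a tally of clusters measure inflation, since one cluster may represent very few molecules or most of them. The team should clone original product from each well without further PCR and sequence about 20 clones per well. They should search a general database at both DNA and protein level, read the annotations, and calculate the target, unrelated and unmatched shares.

**3. What should they publish?**

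If most clones are assA and no extra bands appear, large off-target inflation is unlikely and the counts can stand. Otherwise, they should publish them as apparent copies that may be inflated, with no claim that they are conservative.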